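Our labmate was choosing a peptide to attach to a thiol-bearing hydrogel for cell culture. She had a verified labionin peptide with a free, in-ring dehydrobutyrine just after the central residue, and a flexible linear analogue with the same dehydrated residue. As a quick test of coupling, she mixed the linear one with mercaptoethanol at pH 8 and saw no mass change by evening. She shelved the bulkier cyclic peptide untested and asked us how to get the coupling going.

Most people would first raise the pH, temperature or thiol concentration and keep working on the more accessible peptide. That effort would probably go into the weaker candidate. Dehydrobutyrine in a flexible chain reacts poorly to begin with, whereas a neighboring labionin can activate it enough to outweigh the crowding, most likely through local strain. Her blank result therefore gives no reason to discard the cyclic peptide.

She should take it off the shelf and run both candidates in parallel at 37 °C, each at 10 µM in 20 mM Tris, pH 8.0, containing 10 mM mercaptoethanol. Spectra at one and five hours will reveal any gain of 78.01 Da. Dividing the adduct intensity by the combined adduct and parent intensities estimates conversion, if the two ionize alike. She can reasonably hope for around three quarters of the cyclic peptide to react by the later reading, and this would not imply defective rings.

The effect has been documented only narrowly, and with a small soluble thiol. She should measure coupling to the gel itself before committing her stock.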